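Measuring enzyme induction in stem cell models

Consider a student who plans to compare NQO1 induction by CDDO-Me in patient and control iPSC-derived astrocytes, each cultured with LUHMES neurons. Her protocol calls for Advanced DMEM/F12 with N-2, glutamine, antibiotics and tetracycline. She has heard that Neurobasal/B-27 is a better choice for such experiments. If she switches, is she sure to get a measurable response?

No. Neurobasal/B-27 allows induction in primary human astrocytes grown alone, but its performance with iPSC-derived astrocytes or in LUHMES co-culture has not been established. It is the first alternative to try, and a short comparison will show whether she needs it.

The reason to compare is that Advanced DMEM/F12 neuronal medium raises basal, Nrf2-dependent NQO1 activity in primary human astrocytes. When those cells share it with LUHMES neurons, Keap1-directed activators produce essentially no induction. A similar effect in her cultures could make patient and control lines look equally unresponsive. Testing the compound in maintenance medium would give no warning, and normalizing to vehicle would remove the raised baseline from view.

She should begin with astrocytes alone from both groups. Each line goes into maintenance medium, the protocol's medium, and Neurobasal supplemented with 1× B-27, 20 mM KCl, 2.5 mM L-glutamine and 1:100 penicillin/streptomycin. A 24-hour pre-incubation is followed by 30 hours in 10 nM CDDO-Me or 0.1% DMSO. Lysates are assayed at 1 and 2 µg protein:

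Specific activity = (rate without dicoumarol − rate with dicoumarol) / protein amount.

She then compares vehicle activity between media, and treated with vehicle activity within each. Failure in every medium directs attention to the compound, assay and replication. A response seen only with less protein calls for dilution. A response that survives in the protocol's medium lets her keep that medium. Where it is lost there but retained in Neurobasal/B-27, she should take Neurobasal/B-27 forward before considering supplement omissions or more replicates.

The last stage is a pilot co-culture, in which she confirms that the neurons differentiate and that CDDO-Me induces NQO1. Losing the response only at this stage is a reason to study the neurons' contribution. When both requirements are met, she can size the patient comparison from the pilot and run every line in that medium.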